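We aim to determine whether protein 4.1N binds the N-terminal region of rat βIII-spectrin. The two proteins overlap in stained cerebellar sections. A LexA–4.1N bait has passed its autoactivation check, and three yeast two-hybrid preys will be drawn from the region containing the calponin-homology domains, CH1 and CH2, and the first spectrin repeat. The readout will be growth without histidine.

The principal prey will lack CH1 and the first helix of CH2, located by alignment. That helix suppresses binding in related β-spectrins, so using only whole domains could miss an interaction. The second prey will restore the helix, and the third will cover the entire region. All will end after repeat 1.

We will rank expressed preys across 0–200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM. Greater tolerance without the helix will suggest masked binding, subject to specificity checks with bait point mutants and equivalently truncated paralogues.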